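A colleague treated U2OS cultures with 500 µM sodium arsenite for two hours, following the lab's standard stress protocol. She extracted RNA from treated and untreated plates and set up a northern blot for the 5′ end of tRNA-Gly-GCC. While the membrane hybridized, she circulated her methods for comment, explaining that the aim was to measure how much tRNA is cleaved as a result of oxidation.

This protocol is fine for obtaining halves, typically from a percent or two of the tRNA, but it cannot attribute them to oxidation. Arsenite separates RNases from their inhibitor RNH1 and causes cleavage even when the antioxidant N-acetylcysteine (NAC) is present, although that does not exclude every redox mechanism.

The essential revision is to switch to menadione, whose effect NAC abolishes. Besides liberating the RNases, it inhibits the RTCB ligase through oxidation, which raises the yield. Arsenite lacks this second action, while hydrogen peroxide lacks the first.

She should repeat the two-hour exposure with four groups: solvent, 100 µM menadione, 5 mM NAC, and both compounds together. Keeping arsenite in the mixture would add nothing. She should retain her glycine probe, add one for initiator tRNA-Met 5′ halves, and track RTCB inhibition through precursor tRNA-Tyr fragments. A non-thiol antioxidant will help distinguish true protection from NAC reacting with menadione.

Not every laboratory sees the same pattern, so she should also run separate arsenite plates with and without NAC to check it herself.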